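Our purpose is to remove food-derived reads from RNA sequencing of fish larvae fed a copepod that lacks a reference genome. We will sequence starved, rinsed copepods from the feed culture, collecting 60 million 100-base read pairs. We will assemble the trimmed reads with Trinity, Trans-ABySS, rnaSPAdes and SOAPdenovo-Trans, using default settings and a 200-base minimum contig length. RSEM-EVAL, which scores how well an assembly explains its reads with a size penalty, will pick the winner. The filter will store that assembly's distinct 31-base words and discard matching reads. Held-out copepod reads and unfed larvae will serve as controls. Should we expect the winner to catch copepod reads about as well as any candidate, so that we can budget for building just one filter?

RSEM-EVAL rewards a compact explanation of the reads, whereas a word filter loses nothing through redundancy, so I first wonder whether the size penalty could favour an assembly that catches less. Each assembled base costs roughly the natural logarithm of four, or 1.4 score units, making a 1,000-base contig cost about 1,400. An unexplained read pair is treated as 200 bases of noise, costing nearly 280. A new contig therefore pays for itself with only a handful of pairs. Losing 1% of 60 million pairs would cost over 150 million units, comparable to the penalty on 100 million assembled bases. Compactness could decide a close contest, but is unlikely to outweigh a large loss of reads.

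Another candidate might still contain many more distinct words. Those extras would mostly represent rare transcripts, variants and errors, however. The fraction of reads caught depends on abundance, and abundant transcripts also dominate the score, so a larger vocabulary need not remove appreciably more.

Fragmentation could separate the two measures, since a broken assembly may supply matching words where whole pairs cannot align. Yet that tolerance benefits the winner too. A 100-base read contains 70 overlapping 31-base words, and one mismatch destroys at most 31, leaving at least 39. Nearly every read the winner explains well should be caught, along with many spanning contig ends or carrying variants. A rival can gain only among the remainder.

Finally, starved copepods may express different genes from those being eaten, and digestion degrades RNA. Both could lower capture, but all four assemblies share the same input, so neither gives me a reason to expect the winner to fall behind. The held-out reads will measure capture independently, while unfed larvae will show accidental removal of fish reads.

I am fairly confident that the winner will catch copepod reads about as well as any candidate. Budgeting for one filter is reasonable, so go ahead as planned.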